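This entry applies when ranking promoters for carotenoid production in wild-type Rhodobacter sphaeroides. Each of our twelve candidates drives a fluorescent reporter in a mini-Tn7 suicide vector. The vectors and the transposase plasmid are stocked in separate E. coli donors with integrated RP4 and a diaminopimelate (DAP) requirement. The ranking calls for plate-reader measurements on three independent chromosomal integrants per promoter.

1. Add a DAP-dependent pEVS104 helper strain to every mating. Despite their RP4, the donors alone may yield no integrants to rank.
2. For higher yields, use a recipient constitutively expressing tnsABCD from pBBR1, because transient transposase expression is probably limiting. Evidence is sparse, so pilot one construct first.
3. Select without DAP to remove the E. coli, and confirm insertions by PCR.
4. Grow integrants unselected for 24 hours and patch twenty colonies for loss of the plasmid marker, so that promoters are compared in plasmid-free strains.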